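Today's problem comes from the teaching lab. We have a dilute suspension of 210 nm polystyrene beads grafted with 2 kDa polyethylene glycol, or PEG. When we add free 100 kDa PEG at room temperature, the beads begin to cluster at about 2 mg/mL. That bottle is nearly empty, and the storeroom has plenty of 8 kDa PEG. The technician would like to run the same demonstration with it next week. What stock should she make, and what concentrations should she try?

The usual approach is to rescale the old dose, and it lands far too low. The hard-sphere depletion formula suggests 3 mg/mL, and scaling by overlap concentration suggests about 15. Build a series around either number, and every tube will probably stay dispersed.

For beads like these, expect short PEG to need 40 to 50 times the mass concentration. Why so much? Small coils may slip into the grafted layer, and that soft layer may mask their short-ranged attraction, though nobody should take this explanation as tested.

So first, multiply 2 mg/mL by 40 to 50 and write down 80 to 100 mg/mL. That is the step that matters most. It is already a mass ratio, so leave the molecular weights out of it. Notice that we have passed the overlap concentration, about 50 mg/mL, where dilute formulas stop working.

Second, make the stock at 300 mg/mL. She will mix equal volumes of polymer solution and beads, so a 200 mg/mL stock would barely get her there.

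Third, set up final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL. Use the bead concentration the class will use, because that shifts onset too. Add finer steps around the first positive tube, or go higher if there is none. Stay near 20 °C, since heating can change how PEG interacts with the beads.

Fourth, look for sediment. Your long chains give strings and branched clusters that take a day to two weeks to equilibrate and may never settle. With short chains, expect rapid bulk separation.

Fifth, dilute a positive tube below onset. Depletion flocs should redisperse.

One caution before we move on. The factor rests on thin evidence from one kind of bead, so it is no scaling law, and it may fail for other surfaces. It tells her where to look, and her tubes give the answer.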